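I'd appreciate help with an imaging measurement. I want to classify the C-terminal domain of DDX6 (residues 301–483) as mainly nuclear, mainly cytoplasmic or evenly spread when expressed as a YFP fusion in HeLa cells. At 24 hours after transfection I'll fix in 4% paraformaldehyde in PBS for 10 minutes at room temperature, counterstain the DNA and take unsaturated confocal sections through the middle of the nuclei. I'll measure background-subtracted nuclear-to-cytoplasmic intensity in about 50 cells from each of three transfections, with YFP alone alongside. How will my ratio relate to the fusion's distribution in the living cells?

Let's ask what formaldehyde fixation relies on. It works best on proteins that have reactive side chains and nearby partners to be crosslinked to, and that don't move far while the chemistry happens. Anchored structural proteins meet those conditions easily. Our fusion is about 48 kDa and may be largely soluble, but it has plenty of lysines and sits in crowded cytoplasm and nucleoplasm, so it should crosslink well too.

Could it change compartments before it is fixed? Active transport will fail during fixation, and a protein this size can pass through nuclear pores. However, passive equilibration should take roughly many minutes or longer, while 4% formaldehyde enters a monolayer within seconds and immobilises much of the protein over the first few minutes, crosslinking the pores as well. To turn a twofold enrichment into an even distribution, a substantial part of the nuclear pool would have to escape in that window. A modest shift is much more likely. Fixation can alter small condensates or transient chromatin binding, but those changes mostly occur within a compartment. We also have no detergent or alcohol extraction before fixation to wash the soluble pool away.

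Does the fluorescence still report concentration? Fixation dims YFP somewhat, but it should do so similarly in both compartments, so the effect cancels in the ratio. Unsaturated sections through the nuclei are suitable, provided we sample cytoplasm thick enough to fill the optical section. YFP alone shows what a freely distributed protein reads with this preparation, usually even or slightly nuclear.

We should therefore expect the ratio to approximate the living cells' nuclear-to-cytoplasmic concentration ratio well enough for your three categories. A value clearly above YFP alone means nuclear enrichment, one clearly below means cytoplasmic enrichment, and a similar value means an even spread. Only a borderline result would call for a comparison with live cells.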